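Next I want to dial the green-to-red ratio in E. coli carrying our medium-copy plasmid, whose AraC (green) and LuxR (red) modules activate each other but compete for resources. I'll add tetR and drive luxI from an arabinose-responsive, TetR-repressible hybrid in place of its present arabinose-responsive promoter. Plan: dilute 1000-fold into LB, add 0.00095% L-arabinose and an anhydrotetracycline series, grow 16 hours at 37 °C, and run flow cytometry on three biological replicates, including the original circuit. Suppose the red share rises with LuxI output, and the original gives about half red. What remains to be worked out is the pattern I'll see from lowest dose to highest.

The signal begins with anhydrotetracycline entering the cell and releasing TetR from the hybrid promoter. Arabinose-bound AraC can then drive luxI, LuxI makes the homoserine lactone, and that activates LuxR and the red module. Red expression in turn draws resources away from green. Arabinose is fixed, so the dose acts by progressively restoring the green-to-red link.

The first concern is that the hybrid may differ from the original promoter in strength or leakiness, while making TetR adds some burden. These changes are present in every tube of the series, so they can move the floor and ceiling but cannot by themselves reverse the trend. To flatten it, the hybrid would have to be nearly dead, or leaky enough to saturate the response while repressed. A modest change in strength is much likelier, and the original's half-red state suggests a responsive operating range.

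The second concern is loss along the way. Anhydrotetracycline decays, especially in light, and the lactone diffuses into the medium and hydrolyses as the LB turns alkaline. Diffusion shares the signal among cells, including green ones, while decay mainly shifts the dose needed. Neither should change the order of the samples. At the cytometer, competition should make the response appear mainly as cells moving between green-dominant and red-dominant populations, so those fractions will be more informative than mean fluorescence.

The expected pattern is mostly green cells at zero and low doses, with a small red share set by leak, followed by a rising red share and falling green share, and then a plateau once TetR is fully relieved, roughly by 100 ng/mL. If the hybrid is about as strong as the original promoter, that plateau will be near half red. A weaker hybrid will level off below it, and only a stronger one should exceed it, because anhydrotetracycline merely removes repression. The dial should thus run from mostly green towards roughly the original mixture.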